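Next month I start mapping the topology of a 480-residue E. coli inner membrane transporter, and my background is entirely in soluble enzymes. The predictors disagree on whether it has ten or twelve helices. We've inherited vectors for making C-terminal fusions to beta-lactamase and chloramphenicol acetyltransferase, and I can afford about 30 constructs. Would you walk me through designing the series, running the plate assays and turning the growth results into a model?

I would use beta-lactamase for the main series and CAT to confirm cytoplasmic sites. Periplasmic beta-lactamase protects single cells from ampicillin, whereas CAT needs cytoplasmic acetyl-CoA to give chloramphenicol resistance. First sequence the vectors, checking that the beta-lactamase lacks its signal peptide and that neither backbone carries either resistance.

Compare the predictions with an AlphaFold model and any solved homologues to locate the disputed helices. Make twelve beta-lactamase fusions, one after each helix of the twelve-helix model, including the full-length protein. Add eight CAT fusions at matching sites, concentrating on the disputed region and the C terminus. Spend four constructs on known periplasmic and cytoplasmic controls for both reporters, and keep six in reserve. Put junctions near the C-terminal end of each loop, retaining its lysines and arginines, because these anchor cytoplasmic loops.

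Clone using only the backbone antibiotic, and keep expression low, since overproduced membrane proteins are toxic. Spot about 100 cells on ampicillin at 0, 5, 10, 25, 50, 100 and 200 µg/ml, and on a similar chloramphenicol series. Include empty vector, incubate overnight at 37 °C, and record the highest concentration allowing colonies in three independent cultures. Dilution matters, because in dense patches lysed cells release beta-lactamase and make cytoplasmic fusions look resistant.

Call a site periplasmic when it is ampicillin resistant and chloramphenicol sensitive, and cytoplasmic for the reverse, judged against your controls. Each switch between neighbouring sites implies a membrane crossing. Both models put the termini on the same side, so the disputed loops must decide it. If the two doubtful helices are adjacent, the loop between them switches sides only in the twelve-helix model.

Blot fusions that give no resistance, since they may simply be degraded, and use your spare constructs to shift ambiguous junctions. Truncation can mislead when helices need downstream partners to insert, so settle persistent conflicts by cysteine accessibility in the functional, full-length transporter.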